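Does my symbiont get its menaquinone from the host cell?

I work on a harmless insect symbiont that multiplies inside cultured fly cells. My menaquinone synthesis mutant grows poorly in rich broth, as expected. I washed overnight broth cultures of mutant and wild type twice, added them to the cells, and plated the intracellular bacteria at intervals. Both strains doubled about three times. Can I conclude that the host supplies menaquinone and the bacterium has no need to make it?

Best answer: Not yet, because the mutant may have brought its own supply. Broth can provide cofactor, washing leaves the membrane pool intact, and quinones are reused. A starting content Q supports about log2(Q/Qmin) doublings, where Qmin is the minimum needed inside the host. An eightfold excess would cover your whole experiment. Poor growth in broth does not exclude this, since demand there may be higher.

The key is to change the preculture. Check whether the mutant needs menaquinone in defined medium, then titrate to a dose that limits yield but preserves viability. Grow both strains at that dose and at an ample one. Assay all four inocula with and without added menaquinone, titrating this rescue dose separately. Calculate log2(final count/count after entry), score entry separately, and sample longer to catch a plateau.

If only the depleted mutant fails and add-back rescues it, carryover probably hid a need for synthesis. If it keeps pace over many generations, investigate host supply. The evidence for this masking comes from growth of one species, so let these controls decide for yours.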